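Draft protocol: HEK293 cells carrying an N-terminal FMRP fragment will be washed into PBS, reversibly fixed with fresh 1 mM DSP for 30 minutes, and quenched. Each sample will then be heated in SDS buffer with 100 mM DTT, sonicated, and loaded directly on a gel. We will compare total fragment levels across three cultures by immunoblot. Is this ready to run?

Comments: Amines from the medium could consume the DSP, but washing into PBS deals with that.

Crosslinking a protein that lives in large assemblies raises another question, since enlarged material can go missing whenever a sample is separated and only part is kept. At 1 mM DSP, most of this fragment pellets from a mild detergent lysate, probably as linked networks. Losing it, however, requires a discarded pellet. Here DTT cleaves the links, SDS dissolves the proteins, and the lysate reaches the gel unfractionated. Run it as drafted.

1. Fix with 1 mM DSP for 30 minutes.
2. Quench with 20 mM Tris for 15 minutes.
3. Heat in SDS and DTT, sonicate, and load equal cell equivalents.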